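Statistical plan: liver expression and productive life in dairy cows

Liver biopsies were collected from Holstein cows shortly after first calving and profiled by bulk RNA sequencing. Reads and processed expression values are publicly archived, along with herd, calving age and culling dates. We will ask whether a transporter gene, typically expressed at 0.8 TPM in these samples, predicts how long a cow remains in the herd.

Because sparse reads can leave animal rankings dependent on processing, a lone estimate could mislead. We will therefore requantify with a different pipeline, prespecifying the archived values as primary. Evidence from human tumors is slight and may not transfer to cattle, so we will report between-source correlations and median-split agreement. For cows common to both, each measure will be scaled as (x − mean)/SD and entered into otherwise identical Cox models. Both per-SD hazard ratios will appear with intervals. Should conclusions conflict, we will retain the primary estimate and declare it processing-sensitive.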